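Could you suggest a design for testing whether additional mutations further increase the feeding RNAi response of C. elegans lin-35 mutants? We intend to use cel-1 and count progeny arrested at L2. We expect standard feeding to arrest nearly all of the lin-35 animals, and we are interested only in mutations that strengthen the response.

Start with a 2:1 mixture of cel-1 and vector cultures together with 24-hour adult feeding, and accept a very low baseline. Expect about 5% arrest in lin-35. The usual half-maximal target would reject this condition, yet roughly half of lin-35; hpl-2 or lin-35 lin-61 animals arrest, clearly more than either single mutant.

Match the cultures by OD600 and mix by volume before seeding. Rear worms on OP50 at 20°C, give first-day gravid adults the mixture for 24 hours, and transfer them to fresh plates of the same food for a 4-hour lay. Remove the adults, keep the progeny at 20°C, and score when the same genotype on vector reaches adulthood.

Don't copy the ratio alone. It probably contributes to the weakening, but the shorter, later exposure may explain much of it. Before making adjustments, run lin-35 on 100%, 67% and 25% culture and vector on one schedule. A sharp fall between the top two doses calls for fine steps, while high arrest at both calls for wider dilution or shorter feeding. If 100% is weak, check that food with parents fed from L1.

Then run each double beside both singles, and judge the assay by that comparison.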